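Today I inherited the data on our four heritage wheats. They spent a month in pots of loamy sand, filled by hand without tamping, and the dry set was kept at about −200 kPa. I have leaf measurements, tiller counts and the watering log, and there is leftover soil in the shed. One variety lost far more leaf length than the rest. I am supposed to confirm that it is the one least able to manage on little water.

I can't assume untamped means soft. Soil like this can go from 0.3 to around 1 MPa at that dryness, and wheat makes shorter leaves and fewer tillers at 0.75 MPa even with plenty to drink. Perhaps this variety just reacts most to impeded roots.

I'll repack the leftovers and take penetrometer readings wet and dry. If it hardens that much, I'll grow all four in wet sand, with and without loading to 0.75 MPa, and compare proportional leaf shortening. The same loser would suggest impedance, without proving it. For now I can only write "sensitive to soil drying".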